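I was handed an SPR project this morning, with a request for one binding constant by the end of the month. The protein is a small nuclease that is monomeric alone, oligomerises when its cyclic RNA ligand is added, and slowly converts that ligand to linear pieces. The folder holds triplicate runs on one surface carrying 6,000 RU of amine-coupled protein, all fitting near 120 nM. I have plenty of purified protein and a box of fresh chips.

My first instinct is that oligomers would sandwich the RNA and exaggerate the affinity. But assembly also switches on cutting, and at 6,000 RU the protomers may well reach each other. Departing fragments would look just like dissociation.

Assuming they leave quickly, the KD is inflated by 1 + f × kcat/koff, where f is the fraction of bound RNA in active assemblies. So slow cleavage is no comfort, since koff may be much slower. I could be underestimating the affinity by more than an order of magnitude, and triplicates would never show it.

What I chiefly need is more space between protomers. I'll couple at about 1,000, 500, 250, 125, 60 and 30 nM. For each surface, I'll multiply immobilised RU by the ligand-to-protein mass ratio to see whether Rmax is still measurable.

I also need a ligand that cannot be cut. If the nucleophile is the ribose 2′-OH, a fully 2′-fluoro version should serve, once HPLC confirms that the enzyme leaves it alone.

Every surface gets both ligands as single-cycle series, rising threefold from 0.1 to roughly 200 nM, with 120 s contacts and a 600 s final wash. Then I'll graph the 1:1 KD against loading. Turnover predicts that the native value drops with loading while the analogue holds steady. Movement in both would send me looking at transport or avidity.

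The number I'll hand over is the native plateau on sparse surfaces, checked against the analogue. Without a plateau, I can offer only an upper bound and the analogue's value, which its modification might shift. As an independent check, I'll obstruct assembly by anchoring through one biotin on the stacking face opposite the pocket.

I won't apply a borrowed correction factor. This explanation rests on indirect controls with a single protein, so I need to establish it for ours.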